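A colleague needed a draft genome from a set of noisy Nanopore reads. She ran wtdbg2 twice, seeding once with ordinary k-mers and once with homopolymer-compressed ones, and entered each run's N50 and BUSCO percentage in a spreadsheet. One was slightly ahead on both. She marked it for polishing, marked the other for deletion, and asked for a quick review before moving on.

Hold off on deleting it. The two seed types can recover different genes and break in different places, so their merge may beat both. Open the full BUSCO tables and count the genes complete only in the runner-up, which the percentages cannot reveal. Then align the drafts to look for bridged gaps. If the runner-up offers genes or joins, run quickmerge with the more complete draft as query. A gain is not guaranteed, so accept the result only if, at equal polishing, completeness and contiguity rise without inflating duplication or size.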